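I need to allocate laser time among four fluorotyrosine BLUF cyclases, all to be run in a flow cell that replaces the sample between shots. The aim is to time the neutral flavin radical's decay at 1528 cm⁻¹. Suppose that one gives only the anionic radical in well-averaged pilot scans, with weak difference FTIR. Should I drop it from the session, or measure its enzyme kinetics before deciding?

Photodamage is the obvious worry with a missing intermediate, but every shot meets fresh sample.

More interesting is that I would be rejecting something on its response to a pulse and on a subtracted spectrum. Such evidence can understate function, because rare successes add up under prolonged stimulation and a pre-existing active fraction cancels. That may be why a BLUF cyclase that looks stalled can show nearly normal catalytic efficiency under a lamp. If I were choosing enzymes, I could lose a good one this way.

But I am choosing samples in which to time a band after a flash. This variant might well make cAMP, and it would still offer no 1528 cm⁻¹ decay to fit. The pilot measures exactly the signal that I need, so no kinetic result could reverse the choice.

I will drop it and divide the time among the other three, recording it as "neutral radical not detected", which makes no claim about catalysis.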